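The search I've been reading about is meant to find short regulatory reading frames upstream of plant genes. Candidates fused to the main coding sequence resemble annotation errors, but real regulators make fused transcripts too. Scoring the fraction fused keeps them. My note: an outright ban loses whichever true cases break the stereotype.

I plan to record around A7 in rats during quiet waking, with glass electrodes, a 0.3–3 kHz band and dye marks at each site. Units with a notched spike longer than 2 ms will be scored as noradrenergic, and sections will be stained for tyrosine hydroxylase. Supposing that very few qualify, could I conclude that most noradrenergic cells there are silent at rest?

I too would be excluding candidates on a stereotype, so atypical members would vanish unexamined. A smooth spike is my fused transcript. Putative noradrenergic A7 cells often lack the notch, and their durations overlap their neighbours'. I could be calling cells silent after discarding their spikes.

The plant work can't tell me what to measure instead. Here it happens to be a trough that comes late relative to the first phase. I'll divide onset-to-trough time (D3) by the time from onset to the zero crossing after the main peak (D2). Ratios above about 1.7 will make candidates, provided my histogram has a gap near that provisional value. Those marked among stained neurons will count as putative noradrenergic, notched or not.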